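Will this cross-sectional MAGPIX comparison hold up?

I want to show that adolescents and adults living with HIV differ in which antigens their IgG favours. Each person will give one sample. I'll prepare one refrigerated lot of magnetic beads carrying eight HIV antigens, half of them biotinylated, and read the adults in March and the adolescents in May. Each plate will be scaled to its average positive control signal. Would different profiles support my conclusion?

They wouldn't on their own, because age group will be tied to bead age. Weeks of refrigeration can strengthen some HIV antigen signals and weaken others, especially among biotinylated antigens. That could create the very profile difference you hope to find, and one scaling factor per plate would leave it in place.

If you can, bank the sera and mix both groups across plates using beads under a day old. Otherwise, try freezing first, as these beads withstand a day at −80°C and one thaw.

Right after coupling, block and suspend them in PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Freeze one-use vials and refrigerate a share. To learn whether freezing helps over longer periods, run both side by side against triplicate dilutions of freshly thawed control serum at 24 hours and at six weeks, adding a new coupling the second time. An early gap suggests freezing damage, while the new beads indicate which set caused a late one.

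If the frozen vials stay true, use them for both groups and follow each antigen's control through May.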